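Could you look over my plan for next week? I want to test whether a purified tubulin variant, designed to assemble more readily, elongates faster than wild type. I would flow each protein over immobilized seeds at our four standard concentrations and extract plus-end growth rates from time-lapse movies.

First dilute the pure variant stepwise to well below your standard range, beside a wild-type control. An active, assembly-favoring protein can give no usable seeded growth at ordinary concentrations. Measure it wherever it elongates, and if the two ranges don't overlap, compare fitted slopes of rate against concentration.

If no dilution works, try a 1:1 blend with wild type, which succeeds for yeast α-V410A but may not generalize. Compare with pure wild type at equal totals, checking that the wild-type half cannot grow alone, and attribute the rates to the blend.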